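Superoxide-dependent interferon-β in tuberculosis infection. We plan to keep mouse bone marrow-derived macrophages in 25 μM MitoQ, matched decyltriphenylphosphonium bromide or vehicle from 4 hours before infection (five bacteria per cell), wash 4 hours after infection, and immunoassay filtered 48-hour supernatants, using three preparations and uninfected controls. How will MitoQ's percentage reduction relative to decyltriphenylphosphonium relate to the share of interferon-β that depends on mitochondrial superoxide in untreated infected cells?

The percentage will not reliably estimate the superoxide-dependent share, and it could err in either direction.

The main difficulty is the exposure. MitoQ is usually used at roughly 0.1 to 1 μM, and lipophilic cations concentrate several hundredfold in mitochondria. At 25 μM for 52 hours, both compounds are likely to depolarize mitochondria, impair secretion and kill macrophages, and they may also inhibit the bacteria. Would the matched control cancel this? It would only if both did equal damage, but they differ in hydrophobicity and redox chemistry. Even equal damage would leave us comparing injured cells whose signalling no longer represents untreated infection. MitoQ also acts largely on downstream oxidants and can itself generate superoxide, so treatment does not equal superoxide removal.

We should first titrate to a dose at which decyltriphenylphosphonium leaves interferon-β near vehicle levels and both compounds preserve viability, bacterial counts and general secretion. If MitoQ then lowers both mitochondrial oxidants and interferon-β, that will support a contribution from those oxidants, although it will not give an exact share.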